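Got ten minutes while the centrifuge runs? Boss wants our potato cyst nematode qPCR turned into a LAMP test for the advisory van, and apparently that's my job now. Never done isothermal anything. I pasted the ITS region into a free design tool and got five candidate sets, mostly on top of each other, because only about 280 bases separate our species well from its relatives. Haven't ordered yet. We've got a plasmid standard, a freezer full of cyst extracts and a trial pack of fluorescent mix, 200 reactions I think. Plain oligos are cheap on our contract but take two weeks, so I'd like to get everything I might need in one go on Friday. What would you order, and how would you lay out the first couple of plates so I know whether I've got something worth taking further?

I'd order all five sets, desalted, with loop primers wherever they fit. Overlap is fine, since small shifts change performance. For your favourite, add four FIP/BIP pairs with F1c and B1c both trimmed from their 5' ends to about 17, 15, 14 and 12 bases, which can run faster or cleaner. First check that mismatches to relatives fall near the FIP and BIP ends and survive trimming. Order more mix too.

Use 1.6 µM FIP/BIP, 0.2 µM F3/B3 and 0.4 µM loops in 12.5 µl. Run at 65°C for 90 minutes, reading every 30 seconds, then melt.

1. On plate one, give all nine versions triplicates of 10,000 and 100 plasmid copies, plus four blanks each.
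2. On plate two, test the fastest two clean ones with triplicate dilutions down to 10 copies, cyst extracts neat and 1:10, relatives (especially the other potato cyst species) and twelve blanks each.

Pursue anything detecting extracts within 25 minutes while blanks and relatives stay flat past 45. Never open finished plates, because carryover lingers.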